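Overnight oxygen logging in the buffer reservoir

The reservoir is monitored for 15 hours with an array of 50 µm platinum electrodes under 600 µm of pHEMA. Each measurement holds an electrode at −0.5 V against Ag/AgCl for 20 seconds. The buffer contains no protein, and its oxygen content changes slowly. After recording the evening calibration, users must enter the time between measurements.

A quickly chosen 2-minute interval could show oxygen rising about 40% by morning when nothing has changed.

1. Count the planned pulses, because each can enlarge the current under this gel despite adequate oxygen recovery.

2. Space them at least kT/E apart to contain that growth. With k ≈ 0.1% per pulse, duration T = 900 minutes and tolerance E = 2%, this gives 45 minutes. Enter 60.

3. Confirm stability overnight on at least three sensors at unchanging oxygen and temperature, because evidence for k is limited.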